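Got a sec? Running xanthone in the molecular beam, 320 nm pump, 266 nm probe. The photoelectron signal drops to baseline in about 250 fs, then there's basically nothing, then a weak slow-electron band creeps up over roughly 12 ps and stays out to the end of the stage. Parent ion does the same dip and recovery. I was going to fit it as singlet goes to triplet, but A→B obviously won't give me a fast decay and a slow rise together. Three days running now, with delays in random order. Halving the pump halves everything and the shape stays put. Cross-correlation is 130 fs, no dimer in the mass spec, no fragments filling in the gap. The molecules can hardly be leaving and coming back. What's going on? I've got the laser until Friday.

Your molecules are probably passing through a state that 266 nm can't ionize. Your photons total 8.54 eV, barely above xanthone's ionization energy, so relaxation can easily hide population. Ionization also tends to leave the existing hole in place, so a state with a deeper hole needs a higher cation state. I'd do this before Friday:

1. Fit three sequential states with the middle one dark, convolved with your 130 fs response. Start near 150 fs and 10 ps.
2. Probe at 200 nm if available. A band filling the gap and decaying as the late one rises would confirm the intermediate. Otherwise, try two 400 nm photons, accepting possible Rydberg resonances.
3. If neither is feasible, average heavily at 0.5 to 1 ps against negative delays to limit the intermediate's signal.

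My guess is bright ππ* singlet, dark nπ* singlet, then ππ* triplet. An nπ* triplet intermediate also fits, so calculate each candidate's ionization energy to the cation with the same hole. If the gap stays empty, try transient absorption in an alkane later.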